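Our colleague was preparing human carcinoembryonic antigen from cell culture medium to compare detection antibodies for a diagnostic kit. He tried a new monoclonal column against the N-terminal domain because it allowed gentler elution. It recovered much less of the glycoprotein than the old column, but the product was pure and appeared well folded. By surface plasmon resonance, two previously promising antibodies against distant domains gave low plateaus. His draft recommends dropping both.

Dropping them now could blame the antibodies for a property of this antigen preparation. Carcinoembryonic antigen is heavily glycosylated, and poor recovery suggests that the column may favor certain glycoforms. Those molecules can differ far beyond the N-terminal domain while remaining properly folded.

The essential control is to divide one batch of medium among the old column, the new column and a less selective purification, with identical size exclusion afterward. The old preparation could also be biased.

At matched capture levels, measure antibodies to every major epitope group, using none as a normalizer. Examine plateaus and dissociation separately. Titrate Fabs to obtain occupancy, which equals (maximum Fab response / captured antigen response) × (antigen mass / Fab mass). Follow up differences with site-specific glycan mass spectrometry, then rank the candidates on material that retains the epitopes the kit must detect.

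The evidence for this effect comes from HIV-1 Env, so its presence, direction and size here need measuring. If both antibodies perform poorly on every preparation, his recommendation stands.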